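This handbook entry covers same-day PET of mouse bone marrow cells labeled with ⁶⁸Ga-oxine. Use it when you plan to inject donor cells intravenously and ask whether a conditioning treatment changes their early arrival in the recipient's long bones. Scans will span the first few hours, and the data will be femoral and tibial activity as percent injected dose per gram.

1. Plan to give deferiprone. Gallium that escapes the cells adds bone signal, so scanning alone overstates arrival. Deferiprone clears more free gallium than deferasirox or deferoxamine, the chelator used for ⁸⁹Zr.

2. Pilot your preparation with and without it. Include cultures lasting as long as the imaging, and measure viability and activity in cells and medium. If the drug impairs retention or survival, try a lower exposure or verify cell numbers by donor-specific qPCR.

3. Give the main groups 26 mg/kg by gavage, starting before the cells so that treatment covers imaging. Keep unchelated mice for each condition to show how much signal the drug removes.

4. Inject other mice with free ⁶⁸Ga, with and without deferiprone, to test clearance. Expect some to remain, and do not subtract it as cell background.

5. Count marrow and bone separately at necropsy, and count donor cells by flow cytometry, because label alone does not prove that living cells arrived.

6. Conclude that conditioning changes arrival when the chelated scans and donor counts both show it.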